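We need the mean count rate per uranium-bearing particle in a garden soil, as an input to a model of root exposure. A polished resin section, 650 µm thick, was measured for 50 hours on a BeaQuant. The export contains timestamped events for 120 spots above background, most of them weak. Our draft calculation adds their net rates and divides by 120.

Average only over spots whose rates hold steady through the run. The reason follows from how counts originate.

Long-lived atoms decay independently at an effectively constant rate. Across 25 equal intervals, a particle's raw counts n are therefore Poisson distributed, with variance equal to their mean m. Each (n − m)²/m contributes about one, so χ² = Σ(n − m)²/m should be near 24, exceeding 36.4 only 5% of the time. Pool intervals until m exceeds five, using intervals minus one as the degrees of freedom.

Electrical discharges need not be constant. Surface air pockets, which matter above roughly 100 µm thickness, tend to build for hours and then plateau, whereas dust and electronic signals subside. Plot every spot's count fractions from the very start to see which pattern applies. Neither spectra nor repositioning reliably exposes pockets.

Weak false spots add little to your numerator but one each to your denominator. If half were false, the mean could be nearly halved.

Recalculate with and without unresolved, low-count spots, list probable artifacts separately, and label the mean as describing detectable near-surface particles.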